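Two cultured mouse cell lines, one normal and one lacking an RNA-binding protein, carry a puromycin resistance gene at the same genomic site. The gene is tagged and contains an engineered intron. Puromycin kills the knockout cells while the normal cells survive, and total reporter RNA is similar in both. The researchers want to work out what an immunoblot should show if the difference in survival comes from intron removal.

Let normal cells make P units of protein and knockouts make fP, with f below one. If survival requires G units, selection separates them when fP < G ≤ P.

A blot requires D units, often well above G. Thus P can satisfy the survival condition while both lanes stay blank.

Blotting instead needs P comfortably above D, with f still small. Very efficient introns can push f toward one, so test graded intron strengths in both lines. Keep a weak intron for selection, and blot an intermediate one, even if both lines then survive.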